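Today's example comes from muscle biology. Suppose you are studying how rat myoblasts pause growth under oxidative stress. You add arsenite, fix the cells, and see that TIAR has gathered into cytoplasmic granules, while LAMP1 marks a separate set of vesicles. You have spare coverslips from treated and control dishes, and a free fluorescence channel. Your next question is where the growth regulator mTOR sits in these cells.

Your answer may depend on which tube you take from the freezer. Pick Cell Signaling 7C10, and you may decide that mTOR never enters granules. Pick Santa Cruz sc-1549-R, and you may decide that it has abandoned lysosomes. Each reveals a different pool, so you need both.

Would a knockdown warn you? No, because it can only remove signal that you could already see.

Both antibodies come from rabbits, so take two coverslips from each dish. Pair 7C10 with LAMP1 on the first, and sc-1549-R with TIAR on the second. Ask how much brighter each marked compartment is than the cytoplasm around it, and keep the two answers separate. They cannot be turned into percentages of the cell's mTOR. Stain two more for Raptor, since mTOR alone does not prove that mTORC1 is present.

This antibody behavior has only been described qualitatively, and rat myoblasts may differ from HeLa cells. Check that both patterns appear, and then use knockdown to test them, particularly the one in granules.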